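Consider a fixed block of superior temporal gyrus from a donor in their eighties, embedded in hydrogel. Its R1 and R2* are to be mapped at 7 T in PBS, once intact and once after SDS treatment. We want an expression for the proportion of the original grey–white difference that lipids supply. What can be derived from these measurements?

For either rate, define contrast C as the white matter value minus the grey. Write it as C(L, N, V, S), allowing dependence on lipid L, other constituents N, volume V and solvent S.

The first scan gives C0 = C(L0, N0, V0, PBS). Isolating lipids would require C(0, N0, V0, PBS).

The second actually gives C1 = C(L1, N1, V1, PBS). Some lipid may remain, iron can leave, and V1 reaches up to about 3V0. Thus 1 − C1/C0 combines several changes, even when it approaches one.

Equilibration in 47.5% thiodiethanol (TDE) in PBS roughly restores volume, giving C2 ≈ C(L1, N1, V0, TDE). In this kind of tissue, some contrast then returns. Acquire C2 before staining, with temperature and settings held constant, and measure all three volumes.

If C2 exceeds C1 beyond scan repeatability, the apparent loss depends on the state measured. Both V and S changed, so the cause is not identified, and 1 − C2/C0 does not isolate lipids either.

Neither measurement supplies the required term. Report 1 − C1/C0 and 1 − C2/C0 as losses after clearing, each with its medium and volume.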